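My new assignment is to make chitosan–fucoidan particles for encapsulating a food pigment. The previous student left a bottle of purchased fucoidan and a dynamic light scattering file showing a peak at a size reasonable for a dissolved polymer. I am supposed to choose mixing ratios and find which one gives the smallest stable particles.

These particles depend on sulfate groups pairing with positively charged chitosan, and I have no evidence that the bottle contains any. The peak only tells me that something scatters light. A trace of aggregates could produce it even if the bulk were mannitol. I could spend weeks adjusting ratios for an absent ingredient.

My first job is therefore to establish fucose and sulfate in this lot. I can take an infrared spectrum today and examine 1210–1260 cm⁻¹ for sulfate, giving no credit for general carbohydrate bands. We lack the other instruments, so I will send out untouched powder. I will request fucose, glucose, mannitol and uronic acids per gram, with and without acid hydrolysis, plus carbon and sulfur. Multiplying %S/%C by 2.25 estimates sulfates per sugar, provided the residues have six carbons and the sulfur is all bound sulfate.

If fucose is a major component and both sulfate checks agree, I will start mixing. If fucose or sulfate is missing, I need new material. For now, my records will say "sold as fucoidan, identity unverified."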